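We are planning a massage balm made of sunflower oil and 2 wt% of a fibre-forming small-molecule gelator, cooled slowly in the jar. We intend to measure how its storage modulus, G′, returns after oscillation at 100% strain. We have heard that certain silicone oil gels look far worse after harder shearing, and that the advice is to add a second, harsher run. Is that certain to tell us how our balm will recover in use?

No. It will show whether recovery differs between two defined treatments, but performance on spreading needs its own check. The procedure follows from what is measured.

Let G₀ be the initial storage modulus. After shear at strain γ for time t, followed by a rest of length r, the instrument reads G(γ, t, r). Recovery is then

R = 100 × G(γ, t, r) / G₀.

The usual requirement, that the loss modulus exceed G′, only places γ beyond the crossover. It does not make R constant there. A quickly cooled amide gel in silicone oil can flow at 100% strain with R near 100, yet give R near 10 after extended shear at 700%. Your oil, concentration and cooling differ, so your balm may or may not do likewise, and a second strain is cheap insurance.

First, reading G must leave the gel undisturbed. Sweep from 0.01% to 1000% at 1 Hz and pick a linear probe strain, generally 0.01–0.1%.

Second, and most importantly, detecting a dependence on γ takes two values. Use 100% and a severe strain resembling use, with 700% as an opening guess.

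Third, R can also depend on time and history, so use fresh duplicates, one probe strain and one timetable. You might run three or four cycles at 1 Hz with t = 10 minutes and r = 50 minutes. Keep G₀ as the denominator, because resetting it each cycle erases earlier losses.

Fourth, a low reading could reflect a broken network, but could also come from slip, a torn edge or expelled balm. Watch the rim, and repeat any much lower severe result with rough plates or another gap. Blame the balm only if a similar drop remains with the rim whole.

Run both strains, report each R with its conditions, and measure recovery after real spreading before settling the recipe.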